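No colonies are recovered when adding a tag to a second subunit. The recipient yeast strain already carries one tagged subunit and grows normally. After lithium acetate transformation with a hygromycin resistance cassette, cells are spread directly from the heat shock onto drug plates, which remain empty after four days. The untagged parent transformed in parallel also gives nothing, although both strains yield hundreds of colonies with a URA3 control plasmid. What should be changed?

Add a recovery period before the cells meet hygromycin. The drug blocks translation, so cells plated straight from the heat shock are inhibited before they can make the resistance protein. URA3 selection needs no such outgrowth, which explains why the control works, and the failure of the untagged parent argues against a problem with combining the tags.

After the heat shock, pellet the cells gently, remove the transformation mix and resuspend in 1 to 2 mL of YPD without drug. Shake at 30 °C for three to four hours, then plate everything on YPD with 200 to 300 µg/mL hygromycin B. Alternatively, plate on plain YPD overnight and replica plate onto drug the next day. Splitting one transformation between the two methods costs little. Colonies should appear in two to three days.

Include a hygromycin resistance plasmid, given the same recovery, to distinguish the remaining possibilities:

- If the plasmid also gives nothing, suspect the plates. Check the drug calculation and streak a known resistant strain, which should grow while the parent does not.
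- If the plasmid works but the cassette fails in both strains, suspect the DNA, as integration is far less efficient than plasmid uptake. Check the product on a gel, use 1 to 5 µg, and confirm at least 40 bp of correct homology at each end. Hundreds of control colonies is low if that took 100 ng or more of plasmid, so use mid-log cells, freshly denatured carrier and a 40 minute heat shock at 42 °C.
- If only the parent gives correct integrants, the two tags may be incompatible. Cross single-tagged strains of opposite mating type and dissect tetrads to test this, or tag the other terminus.

Restreak candidates on drug and check both loci by PCR. Many tagging cassettes share the TEF promoter and terminator, so the new one can replace the first marker instead of reaching its intended target. Confirming that colonies retain both markers removes these quickly.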